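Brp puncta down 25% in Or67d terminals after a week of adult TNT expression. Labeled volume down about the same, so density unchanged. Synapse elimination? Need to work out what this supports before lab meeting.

This supports fewer Brp-marked active zones in a proportionally smaller labeled arbor. I can't call it elimination yet, chiefly because TNT can itself damage olfactory axons. Unchanged density fits either, since branches and their synapses could disappear together.

There are three readings to separate:

1. Axons were injured or lost. Losing a quarter could give exactly these numbers, and a week of TNT is a risk, especially in young flies or at 30°C. Inactive TNT can't settle this, since it neither silences nor injures. I should count antennal somata, though axons can degenerate while somata survive.
2. Healthy axons eliminated terminals. Counts should fall below the pre-induction baseline, so I need that time point alongside age-matched, inactive TNT controls at the same temperature.
3. Terminals failed to grow. Glomeruli expand in early adulthood, so if I induced in young flies, controls may have gained puncta while TNT flies stayed at baseline. Later induction would also test this.

Before lab meeting, I'll score the existing stacks blind for beading and fragments, plot count against volume per fly, and vary the segmentation threshold. If puncta were counted inside the labeled mask, dimmer labeling could shrink both measures together. Outlining DA1 on a neuropil channel, if I have one, would give an independent volume.

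My slide can say, "Adult TNT expression reduces Brp puncta and labeled terminal volume by about 25%, with density unchanged. Axon injury is not excluded." To limit damage, I'll propose aging adults eight days at 17°C, then inducing at 27.5°C, sampling days 0 and 4 with soma counts. Those are starting values for Or67d, so I'll check that axons are intact and projection neuron responses are blocked.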